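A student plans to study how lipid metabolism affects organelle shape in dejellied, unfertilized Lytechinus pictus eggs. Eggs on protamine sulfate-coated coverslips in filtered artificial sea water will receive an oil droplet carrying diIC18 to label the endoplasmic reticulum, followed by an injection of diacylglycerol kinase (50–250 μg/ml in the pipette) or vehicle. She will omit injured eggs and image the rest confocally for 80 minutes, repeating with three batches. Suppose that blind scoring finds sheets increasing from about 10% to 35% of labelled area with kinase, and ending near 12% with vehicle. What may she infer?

Her labelling method needs a continuous reticulum through which dye can spread from the droplet, and a cell large enough to tolerate injection. Sea urchin eggs are its classic material and have both properties. Unfertilized eggs also have fairly quiet membrane traffic, so the dye should remain largely in the reticulum for 80 minutes.

I wondered whether the oil, dye or time on protamine could produce sheets by themselves. However, vehicle eggs share all of these, plus the second injection, and finish near 12%. Assuming a similar start, handling accounts for roughly two percentage points against a rise of 25, which is far too little to explain the result.

The other question is how specifically she can name the cause. The kinase consumes diacylglycerol and makes phosphatidic acid together, so this comparison cannot separate those changes. That limits the mechanism without undermining the effect.

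She may infer that injecting the kinase shifts the labelled reticulum towards sheets, to about three times the control fraction. This supports a role for lipid composition in organelle shape, plausibly through loss of diacylglycerol, which favours curved membranes. Inactive enzyme would confirm that catalysis is required, and rescue with 1,3-diacylglycerol, which the kinase should not appreciably consume, would test the depletion explanation.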